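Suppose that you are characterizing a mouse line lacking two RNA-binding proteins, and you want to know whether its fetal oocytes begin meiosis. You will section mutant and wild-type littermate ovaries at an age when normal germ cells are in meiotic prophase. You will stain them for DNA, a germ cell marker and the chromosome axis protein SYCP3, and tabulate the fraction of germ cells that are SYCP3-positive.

**1. If mutant germ cells lack SYCP3, have you shown that entry is blocked?**

No. You have shown that one protein is undetectable. In a nematode mutant, germ cells enter meiosis with no detectable staining for an axis protein. Whether your mice behave similarly is unknown, which is a reason to check before equating a blank stain with a block.

**2. How do you check?**

Look at the littermate first, and repair the staining if it is blank too. Otherwise, use the germ cell marker to confirm that antibodies reach the mutant cells. Then examine the nuclei for meiotic chromatin morphology, and stain for an independent early meiotic marker, such as DMC1 foci, in both genotypes.

**3. How do you read the outcome?**

Meiotic morphology together with the independent marker in a population of cells indicates entry, although not normal axes or completed meiosis. If those two readouts disagree, withhold judgment and try another marker. Call a block only when the cells retain their premeiotic features and lack both meiotic morphology and marker staining.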